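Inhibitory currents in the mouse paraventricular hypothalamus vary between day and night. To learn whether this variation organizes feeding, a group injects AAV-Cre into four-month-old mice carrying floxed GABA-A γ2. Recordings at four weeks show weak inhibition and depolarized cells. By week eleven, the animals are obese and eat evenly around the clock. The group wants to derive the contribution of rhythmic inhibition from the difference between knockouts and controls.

The nucleus's output equals neuron number times mean output per neuron. Early recordings address only the second factor. Sustained disinhibition can reduce the first by weeks eight to twelve, and lesions also produce obesity and flat feeding. Therefore, stain for cleaved caspase-3 and count neurons independently of the reporter at four weeks, eight weeks and the endpoint. Isolating timing requires preserving both cells and inhibition, so use adult Cre to delete γ2 while activating a constitutive copy. Confirm steady, near-normal protein, persistent currents without day–night differences, and endpoint survival before comparing feeding.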